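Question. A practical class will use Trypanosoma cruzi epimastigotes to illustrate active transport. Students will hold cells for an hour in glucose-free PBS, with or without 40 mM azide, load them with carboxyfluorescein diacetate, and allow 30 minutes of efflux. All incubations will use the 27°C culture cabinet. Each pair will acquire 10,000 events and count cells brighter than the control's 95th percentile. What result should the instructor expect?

Model answer. The demonstration measures a rate under conditions chosen for growing the organism. A poison becomes visible only to the extent that untreated cells get ahead of poisoned ones in the time allowed. If the untreated cells accomplish little, the two groups finish close together even when the poison works, and good growth is no guarantee that any one process runs quickly.

Here the untreated parasites must lose enough dye for those given azide to look bright beside them. At 27°C the histograms are likely to overlap heavily, with only a few percent of extra cells in the gate. Students could decide that the dye leaves without any expenditure of energy.

This assay separates the groups better at 37°C than at the growth temperature, with azide shifting roughly a third of the cells. Warmer controls probably export faster, although loading may also change. The evidence comes from one strain, so the instructor should rehearse with the class strain and confirm that treated cells survive the warmth. Keep the hour in 40 mM azide but move it to 37°C, controls included, and keep both groups in PBS throughout. Then load with 5 µM dye for 30 minutes and allow 30 minutes of efflux, both at 37°C. Have each pair carry a parallel set at 27°C, gating each temperature on its own control and subtracting that control's positive percentage.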